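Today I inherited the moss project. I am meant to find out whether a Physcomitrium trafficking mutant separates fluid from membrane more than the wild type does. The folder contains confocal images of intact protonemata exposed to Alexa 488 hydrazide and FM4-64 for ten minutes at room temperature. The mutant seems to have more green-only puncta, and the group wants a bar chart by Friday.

These spots get their colours from whatever has crossed the wall by the time each vesicle pinches off. If one dye lags, I get single-labelled endosomes without any separation inside the cell. A mutant with an altered wall could then pass for a sorting mutant, so I cannot simply chart these counts.

I need both dyes in place while endocytosis is stopped. I will chill both lines for ten minutes, then hold them on ice for 45 minutes in a mixture of 2 mM Alexa and 10 µM FM4-64. After a ten-minute cold wash, I should see no internal puncta. I will then warm them for 40 minutes and calculate the share of Alexa spots carrying FM4-64 in each cell, with warm-loaded samples chased equally long.

Those conditions come from Chara and rest on little evidence. I must confirm that both moss lines recover from cold, and increase loading time until overlap is stable. If the difference disappears, it was probably staining or detection. If it survives and faint red spots are detectable, sorting becomes worth pursuing.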